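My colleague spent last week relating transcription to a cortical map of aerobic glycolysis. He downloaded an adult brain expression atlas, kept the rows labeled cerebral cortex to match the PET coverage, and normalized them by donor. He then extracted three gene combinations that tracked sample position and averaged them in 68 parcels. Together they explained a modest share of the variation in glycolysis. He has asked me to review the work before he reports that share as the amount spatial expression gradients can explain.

That share may be too low because of the very first filter. PET coverage determines where the gradients are evaluated, but they can be estimated from a much wider territory. Cortical regions resemble one another transcriptionally, and their gentle trends may be stretches of longer axes. The deleted cerebellar, brainstem and subcortical rows look like outliers, yet their contrasts help orient those axes.

He should restore them and redo the donor correction across the pooled structures. Next he should fit partial least squares predicting standardized (|x|, y, z) from expression, confirming by cross-validation that about three components suffice. The cortex filter belongs after the scores are computed. He can then interpolate cortical scores to the surface, average them in his 68 parcels, and regress glycolysis on all components together.

His existing result becomes the control. Improvement is not assured, as the evidence does not extend beyond one atlas. I would ask for a bootstrap interval on the change in R², a spin test, and a baseline using coordinates alone.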